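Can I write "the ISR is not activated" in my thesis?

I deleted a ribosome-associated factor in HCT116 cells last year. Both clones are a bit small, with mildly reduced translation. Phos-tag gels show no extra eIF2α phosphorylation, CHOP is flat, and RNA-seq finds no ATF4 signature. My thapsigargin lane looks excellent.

Write "these markers were unchanged, but low-level activation remains possible." Adapted cells can look negative on all three, and your thapsigargin lane doesn't establish sensitivity to small changes.

To find out, put mCherry behind ATF4's two upstream open reading frames, with GFP on its own copy of the same promoter. Run flow cytometry on four days, calculating R = median per-cell mCherry/GFP divided by the same-day parental vehicle median. Claim activation if R repeatedly exceeds 1 in both clones and drops with both ISRIB and gene restoration. The assay is lightly validated, so check that dimmer GFP isn't responsible.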